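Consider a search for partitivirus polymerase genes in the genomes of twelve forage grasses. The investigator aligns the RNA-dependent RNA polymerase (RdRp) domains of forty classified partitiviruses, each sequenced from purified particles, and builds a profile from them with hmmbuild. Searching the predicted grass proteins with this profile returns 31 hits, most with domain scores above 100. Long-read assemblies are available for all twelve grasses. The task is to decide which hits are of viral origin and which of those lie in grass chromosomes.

The meaning of a profile match depends on the sequences that trained the profile. Trouble arises when an RdRp alignment also contains reverse transcriptase (RT) relatives, as the alignments behind Pfam's PF05919 and PF00680 have. Such a profile recognizes cellular RTs, and its alignment must be split into RdRp and RT groups. Here, every training sequence is the polymerase of an established RNA virus. There is no RT group to separate, so keep the profile and validate the hits in the ordinary way.

1. Compare the 31 candidates against RTs, as in any RdRp search of cellular proteins. Exclude those with a strong BLAST match to an RT or an RT-like core in PalmScan. A match to an uncharacterized grass protein is no reason for exclusion, since that entry may be an unlabelled viral polymerase.

2. Build a tree of the candidates with known RdRps and some RTs, so that each candidate is free to fall outside the viruses.

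3. Require at least two further kinds of support. Suitable criteria are a PalmScan RdRp core, a Foldseek bit score above 100 between the predicted structure and an RdRp, a BLASTP bit score above 50 against a known RdRp, an RdRp HMMER domain score above 50, and a branch length below 1.5 to the nearest known RNA virus. These cutoffs are rules of thumb, and the tests overlap.

4. Pass known RTs and RdRps that were not used in the profile through the same steps, and confirm that they are classified correctly.

5. Inspect each surviving locus in its assembly. Call it endogenous when it is joined to grass flanking DNA, preferably with long reads spanning both junctions.

Report the number remaining after each step. Candidates that pass the protein checks can be described as viral in origin, even where their integration remains unproven.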